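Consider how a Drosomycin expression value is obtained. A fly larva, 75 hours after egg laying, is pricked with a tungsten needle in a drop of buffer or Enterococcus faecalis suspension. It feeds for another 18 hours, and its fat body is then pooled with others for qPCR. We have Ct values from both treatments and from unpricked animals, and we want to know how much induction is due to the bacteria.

A quick fold change would treat every sample as having received one small wound, although some animals probably suffered organ damage too. The remedy follows from how that happens.

1. A larva is pressurized, and a puncture gives its contents an exit. In aqueous liquid, gut and fat body regularly emerge, even with a fine needle.
2. Measured expression therefore reflects wounding, infection and organ damage, among whichever animals survived. Subtracting the sterile group need not cancel that damage.
3. Damage must be prevented at the puncture. Mineral oil keeps the organs inside, so prick under oil, laterally in abdominal segment 7 or 8.
4. The bacteria must then arrive beforehand. Briefly dip rinsed larvae in the suspension at OD600 10, since the coating still infects under oil.
5. Sealing takes time, so hold all groups in oil on ice for ten minutes before returning them to food. Cold probably reduces contractions.

Step 3 rests on bench experience, and its mechanism is untested. Count protrusions and next-day survivors before repeating the comparison with intact animals.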